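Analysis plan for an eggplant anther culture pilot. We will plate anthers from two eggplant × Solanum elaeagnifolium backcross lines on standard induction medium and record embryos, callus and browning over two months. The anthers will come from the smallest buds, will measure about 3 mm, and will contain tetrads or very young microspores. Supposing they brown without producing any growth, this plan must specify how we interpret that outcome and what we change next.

A medium change is indicated when correctly staged anthers yield only callus, since some of these lines then form embryos on a low-sucrose zeatin riboside recipe. Our anthers will be far below the appropriate size, and clearly undersized anthers give no embryos. Browning without growth will therefore be treated as a staging failure, with no conclusion drawn about genotype or medium. We will collect 5.5–6 mm anthers, confirm under the microscope that they are rich in vacuolate microspores, and repeat the pilot on the same standard medium.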